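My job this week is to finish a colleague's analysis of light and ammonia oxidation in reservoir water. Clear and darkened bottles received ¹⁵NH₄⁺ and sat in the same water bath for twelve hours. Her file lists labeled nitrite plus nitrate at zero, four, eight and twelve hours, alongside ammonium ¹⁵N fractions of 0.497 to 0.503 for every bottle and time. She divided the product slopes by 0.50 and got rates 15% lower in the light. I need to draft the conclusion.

I should keep her rates and test the light effect in the ordinary way. Each bottle's rate is its ¹⁵N accumulation slope divided by 0.50, and the effect is 1 − (mean light rate / mean dark rate). I will put a confidence interval on that, counting bottles as the independent units.

A starting fraction becomes a misleading divisor when plankton recycle enough unlabeled ammonium to weaken the label during incubation. If that happens more in one treatment, it can create a difference of this size, however tidy the replicates are. Had she recorded only the first value, I could have reported only apparent rates.

Her ammonium measurements settle the matter, though. The fraction stayed within 0.003 of 0.50 throughout, in light and darkness alike, so its time average is effectively its initial value. Even opposite extremes would distort the comparison by only about 1%. There is nothing to correct and no reason to repeat the incubation. If my interval excludes zero, the draft will say that light reduced ammonia oxidation in this water by roughly 15%.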